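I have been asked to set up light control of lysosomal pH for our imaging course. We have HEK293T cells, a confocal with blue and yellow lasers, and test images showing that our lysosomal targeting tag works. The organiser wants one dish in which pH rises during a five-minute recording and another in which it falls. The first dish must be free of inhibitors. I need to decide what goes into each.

My instinct is to put ChR2 in the first dish, since a proton-conducting channel ought to drain acid. That would demonstrate the wrong direction. While V-ATPase runs, ChR2 acidifies lysosomes, and alkalinisation appears only with the pump blocked. Perhaps escaping cations let the pump work harder, but I should present that as a hypothesis.

For the rising dish, I will therefore transfect mCherry-tagged lysosomal NpHR3.0, the chloride pump, together with lysosomal pHluorin. I will drive it at 594 nm and observe with dim 488 nm light. The reporter should brighten steadily over one to three minutes.

For the falling dish, lysosomal ArchT uses the same optics and should dim pHluorin in about 30–80 seconds. Resting lysosomes already quench that reporter, so I need two hours in 1 µM bafilomycin beforehand to make the drop easy to see.

If the organiser wants both dishes drug-free, I can use ChR2 to acidify. I would load 10 µg/ml pHrodo Red dextran for six hours, chase for one, and stimulate at 488 nm. Imaging pHluorin would itself open the channel. I must tell the class that pHrodo brightens as pH falls, here over roughly 70–150 seconds.

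For every trace, I will subtract background and divide by the prestimulation value to get F/F0. At rehearsal I will find the lowest laser power that works while tag-and-reporter cells remain flat under identical light. Plasma-membrane and nonconducting opsins will test whether location and ion flow matter, although they cannot isolate pH from voltage or other ions.

The evidence behind these directions is slim, so I want to see each myself. If one surprises me, I will repeat it with bafilomycin, where reversal would point to V-ATPase. DQ-BSA offers a slower check: digestion should decrease with NpHR3.0 and increase with the other two. Without calibration, my axes will say relative fluorescence.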